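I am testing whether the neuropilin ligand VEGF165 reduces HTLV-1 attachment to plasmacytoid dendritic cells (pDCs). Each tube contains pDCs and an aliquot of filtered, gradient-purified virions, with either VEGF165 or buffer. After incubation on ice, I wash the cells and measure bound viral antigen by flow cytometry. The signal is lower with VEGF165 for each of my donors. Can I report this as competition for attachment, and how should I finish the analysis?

Yes, competition is the appropriate reading. It becomes unreliable when HTLV-1 is presented on intact infected cells or in their surface matrix. Embedded virions may be shielded from a competitor, and a long, multivalent molecule such as heparin may even promote adhesion. Your tubes contain filtered, purified virions, so there is no matrix to shelter the particles or to be bridged to a pDC. Finish this as an ordinary binding inhibition assay.

1. Split each donor's pDCs among buffer and a dilution series of VEGF165. Hold cell number, virus input, volume and incubation time constant, and match any carrier protein in the buffer.
2. Include stained cells without virus to define background, both with buffer and with the highest VEGF165 dose. Add the envelope's receptor-binding domain to separate tubes as a positive control for inhibition.
3. Preincubate the cells with competitor, add the virions, and keep everything cold to limit uptake. Wash, fix and stain all tubes identically, including a fixable viability dye before fixation.
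4. Gate on live, single CD123-positive cells and record the viral antigen signal with the same instrument settings throughout. Check that viability is similar across doses.
5. Subtract background, then calculate percent inhibition as 100 × (1 − corrected signal with VEGF165 / corrected signal with buffer). Do this separately for each donor.
6. Plot inhibition against log concentration. Fit a half-maximal concentration only if the doses define both plateaus, and use donors as the biological replicates when estimating uncertainty.

A dose-dependent decline in healthy cells supports the statement that VEGF165 competes with free HTLV-1 for attachment to pDCs, consistent with a role for neuropilin. Inhibition need not be complete, because the virus also uses other surface molecules. State in the figure legend that the input was purified virions and that the outcome was binding.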